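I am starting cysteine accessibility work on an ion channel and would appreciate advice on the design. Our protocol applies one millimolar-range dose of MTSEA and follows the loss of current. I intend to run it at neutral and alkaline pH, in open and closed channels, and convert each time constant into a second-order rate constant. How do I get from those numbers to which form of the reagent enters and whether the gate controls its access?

First find out whether a second-order constant describes your site. The conversion k = 1/(τC) assumes that rate follows concentration, yet millimolar reagent can push τ close to a floor:

τ ≈ τmin × (1 + K/C).

Here C is the active form's concentration and K gives half the top rate. Near the floor, tenfold less reagent may cost only a factor of two in speed. The suspected bottleneck is slow conformational exposure of the cysteine, so multiplying by the gain in thiolate at high pH can also mislead. Support for this picture is narrow, and each site needs its own K and τmin.

**Choose the conditions.** Most importantly, use at least two widely spaced totals at every pH, such as 2 and 0.1 mM. Dilution at constant pH separates saturation from altered chemistry. Without pilot data, budget for twofold slowing of the millimolar reaction at pH 9.5. Expose for four to five of those longer time constants, continuing if the current is still falling.

**Protect the measurement.** Correct rundown using alternating sweeps without reagent, wash before measuring so that reversible block is excluded, and trap membrane-crossing reagent with intracellular cysteine.

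**Work out both concentrations.** The charged share is 1/(1 + 10^(pH − pKa)), with pKa about 8.5, and the rest is neutral. Take the pH after mixing, since the charged share falls tenfold between 7.4 and 9.5 but thirtyfold by 10.0.

**Fit each candidate.** Regress τ on 1/C with a free intercept. That intercept is τmin, and K is slope over intercept. The better candidate aligns all conditions, correctly ranked, on one upward line. Ranking matters because one very dilute point can carry a regression. A negligible intercept justifies your original conversion. If both candidates fail, investigate hydrolysis, cysteine ionization and effects of pH on gating.

**Compare states last.** Reduce the dose until open and closed rates both respond, verify that their ratio is stable, and set it beside the change in open probability.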